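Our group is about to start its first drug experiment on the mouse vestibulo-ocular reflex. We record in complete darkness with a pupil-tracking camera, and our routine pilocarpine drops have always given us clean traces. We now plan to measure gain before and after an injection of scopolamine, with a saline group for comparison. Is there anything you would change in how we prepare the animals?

Give brimonidine 0.2%/timolol 0.5% drops as well as pilocarpine, in both groups and at every session, baseline included. Scopolamine occupies the muscarinic receptors that pilocarpine acts on, so your routine drops may leave the pupil too dilated to track. Brimonidine takes another route, lowering the noradrenaline supply to the dilator. Treating all animals alike keeps the drops from confounding your comparison. The benefit is known only from reported experience, so first check pupil size in darkness under scopolamine. Choose the smallest effective dose, and watch for sedation, which lowers gain.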